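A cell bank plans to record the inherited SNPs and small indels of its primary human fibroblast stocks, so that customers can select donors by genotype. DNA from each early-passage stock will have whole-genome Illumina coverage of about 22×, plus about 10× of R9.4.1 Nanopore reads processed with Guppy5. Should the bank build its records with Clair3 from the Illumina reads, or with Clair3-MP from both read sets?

The bank should start with Clair3 on the Illumina reads. The reasoning follows from how reads become calls.

1. Each read samples one of a donor's two chromosome copies. At 22×, a heterozygous allele appears in about eleven accurate short reads, which is usually ample evidence.

2. At 10×, that allele appears in only about five Nanopore reads. R9.4.1 reads also often misstate the lengths of homopolymers and short repeats.

3. An ideal caller could ignore unhelpful evidence, which is why more data seems safe. A real pipeline offers no such guarantee. The shallow reads probably introduce weak candidates and conflicting indel alleles, though the two pipelines also differ in model and workflow, so the outcome belongs to each pipeline as a whole.

4. For human genomes, that outcome is about twice the error from Clair3-MP near 20× Illumina, rising to about three times at 30×, when Nanopore depth is 10×. Training on those mixes does not remove the loss. In this Illumina range, joint calling does beat Clair3 overall once Nanopore depth matches Illumina depth, but the bank will have less than half that much.

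5. Read counts alone thus cannot rank pipelines, and labs differ in what they find, so the bank needs a test with known answers. It should use a truth sample excluded from training, to keep the test fair, and sequenced with the same chemistry, to reproduce the errors. One chromosome, downsampled to 22× and 10×, will do.

6. Combining is worthwhile only if it beats the best alternative. The bank should therefore call each platform with its best caller, then both jointly. It should score SNPs and indels separately, since plentiful SNPs can hide poor indels, both overall and in the genes that customers request.

7. F1 scores crowd near one, so their shortfalls are easier to compare: R = (1 − joint F1)/(1 − best single-platform F1). An R close to one needs a second subsample.

The bank should build its records from Illumina alone, switching only if R is below one for the variants and regions it reports.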